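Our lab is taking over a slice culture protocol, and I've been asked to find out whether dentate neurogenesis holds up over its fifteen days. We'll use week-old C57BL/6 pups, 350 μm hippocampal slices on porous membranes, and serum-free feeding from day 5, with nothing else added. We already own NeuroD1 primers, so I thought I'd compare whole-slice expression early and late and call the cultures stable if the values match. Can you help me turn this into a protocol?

Whole-slice NeuroD1 mRNA remains roughly constant in cultures like yours even as the production of granule cells drops to about a tenth within a week. Matching values would therefore pass cultures that have lost most of their neurogenesis.

Perhaps cells maturing in culture never shut the gene off. Or mature neurons may ordinarily hold enough transcript to conceal the loss, which could make bulk NeuroD1 misleading in fresh hippocampus too. Neither explanation is proven.

Order primers for doublecortin (DCX), which does register the decline. Most importantly, save slices straight from the chopper as day 0, because the signal roughly halves in three days. Harvest again on days 3, 7 and 15, with replicate pools of four to six slices. Divide DCX by ribosomal protein S12, then divide by the day 0 mean.

Later samples should settle near a quarter of baseline, a smaller fall than that in cell production. Fresh tissue from age-matched pups will help separate culture effects from ordinary development. Report the direction from DCX, and reserve any treatment claims for newborn cell counts.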